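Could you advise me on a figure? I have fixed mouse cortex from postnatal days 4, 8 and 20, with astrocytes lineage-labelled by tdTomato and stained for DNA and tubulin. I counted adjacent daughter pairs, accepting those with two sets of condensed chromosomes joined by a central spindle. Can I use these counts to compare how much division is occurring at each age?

Yes, you can. Pair counts mislead when closeness is the only criterion, because astrocyte sisters in maturing cortex can apparently remain neighbours long after they were born. Your pairs have condensed chromosomes and a central spindle, so they were finishing mitosis at fixation. Old neighbours cannot enter that count.

Go ahead and calculate 100 × dividing figures / labelled astrocytes scored for each mouse, treating each figure as one dividing cell. Sample the same layers throughout, and compare ages with mice as your replicates.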